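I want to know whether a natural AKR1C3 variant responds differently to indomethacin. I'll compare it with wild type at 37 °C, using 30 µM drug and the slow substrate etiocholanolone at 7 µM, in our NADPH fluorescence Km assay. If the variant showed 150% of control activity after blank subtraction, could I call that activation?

You would be inferring chemistry from a proxy that is itself exposed to the drug, and a disturbed proxy can even reverse an apparent effect. In prostate cancer cultures, anti-androgens can resemble growth stimulants, apparently because each cell converts more viability dye.

Your proxy is NADPH, which indomethacin dims. With such small slopes, blank subtraction gives both inflated activities and, when blanks fade faster than reactions, negative ones. You could report a difference between enzymes that behave identically.

So no, and neither a convincing Km nor recalibration with drug present would secure the claim. Titrate both enzymes from 0.1 to 100 µM, stopping with cold acetonitrile while product formation is linear. Add methyltestosterone as internal standard, extract, derivatise, and compare IC50s from the diol quantified by GC-MS.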